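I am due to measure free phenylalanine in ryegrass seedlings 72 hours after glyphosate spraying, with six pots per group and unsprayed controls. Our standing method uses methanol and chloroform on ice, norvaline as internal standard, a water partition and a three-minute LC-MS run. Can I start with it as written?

Spraying may build up fragile molecules that this method normally never meets, and routine conditions can remake such molecules before detection. In oxygenase assays, the customary iron supplement can swap a peroxide product for an isomer, probably by splitting its oxygen–oxygen bond.

My fragile molecule is arogenate, which glyphosate can raise. I suspect that sprayed ryegrass would read too high, masking any depletion.

Not yet, then. A water partition converts about half of any arogenate into phenylalanine. I will substitute cold 1% 2-amino-2-methyl-1-propanol at pH 10, freeze-dry, and resuspend in 80% methanol with 1 mM NaOH. I will use a HILIC gradient that resolves both compounds, because arogenate also gives phenylalanine ions during detection. Alongside, I will run water-processed aliquots, where more phenylalanine and less arogenate would confirm my suspicion.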